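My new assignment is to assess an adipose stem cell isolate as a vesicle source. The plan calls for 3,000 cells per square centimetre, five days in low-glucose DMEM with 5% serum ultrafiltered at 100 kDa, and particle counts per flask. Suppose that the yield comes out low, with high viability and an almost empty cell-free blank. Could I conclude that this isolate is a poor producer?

I notice that both controls would leave one thing unexamined: whether the purified supplement still does its work. A separation that is thorough with a contaminant can be nearly as thorough with essential ingredients, and a clean blank looks the same either way.

In this case only about an eighth of the serum protein gets through, and growth factor activity drops too. Adipose stem cells can grow poorly on that and yield fewer vesicles. High viability would tell me merely that they had survived. So I could not separate a poor producer from a poor medium, and might discard a useful isolate. Repeating at 10% wouldn't necessarily settle it, as growth can suffer there as well.

I would rather prepare the serum with polyethylene glycol. On the little evidence available, it removes a similar share of particles, retains about four times more protein and sustains five days of growth. For 80 mL serum I need 20 mL sterile 50% w/v PEG 6000, an overnight stand at 4°C, and 30 minutes at 1,500 × g. I'll use the sterile-filtered supernatant at 5%, with a growth curve alongside 4% untreated serum to allow for dilution. Only if those curves agree will I subtract an identically processed blank and judge the yield.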